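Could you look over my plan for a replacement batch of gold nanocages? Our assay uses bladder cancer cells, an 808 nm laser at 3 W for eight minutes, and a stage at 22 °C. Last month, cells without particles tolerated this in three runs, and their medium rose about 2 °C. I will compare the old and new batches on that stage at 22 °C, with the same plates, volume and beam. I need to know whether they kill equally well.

Go ahead at 3 W. A proven power needs finding again when irradiation moves from room temperature to 37 °C, because cells can then tolerate severalfold less. Your stage remains at 22 °C, so last month's check still applies.

First, confirm a concentration range in which neither batch harms cells in the dark. Load matched gold concentrations across that range and wash off unbound particles. Include concentrations giving partial killing, since two batches that both kill everything cannot be distinguished.

Put both batches on each plate, along with untreated, laser-only and particle-only wells. Keep all groups out of the incubator equally long.

After 24 hours, subtract blanks and express metabolic signal as a fraction of untreated signal, backing it up with counts and a death stain. Run three independent experiments, then compare the concentrations that halve viability, with confidence intervals, against an acceptable difference chosen beforehand.

Record the irradiance and starting temperature, and describe the outcome as a comparison at 22 °C.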